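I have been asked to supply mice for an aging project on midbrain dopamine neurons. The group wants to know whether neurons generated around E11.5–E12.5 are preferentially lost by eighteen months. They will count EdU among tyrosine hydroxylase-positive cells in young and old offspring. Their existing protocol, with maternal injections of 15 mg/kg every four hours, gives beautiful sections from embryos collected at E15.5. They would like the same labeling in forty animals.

Those embryo sections tell me nothing about delivery or nursing, which the old protocol never had to get through. On this embryonic day, six injections four hours apart can wipe out almost a whole cohort around birth. I have to settle survival first and accept the coverage that comes with it.

I'll use ICR dams, bringing in any transgene through the father, and give four intraperitoneal doses of 15 mg/kg at six-hour intervals from noon on E11.5. That is compatible with live pups, though I lack a reliable rate, so I'll record stillbirths and abandonment in pilot litters before promising forty. If many are lost, I'll drop an injection and spread out the rest. Should the group also want the preceding day, it gets separate dams and a separate pilot, as tolerance seems to be stage dependent.

The roughly fivefold gain over one pulse applies to cortical subplate, so I must check the midbrain myself against single-injection newborns. Adult coverage will be cells positive for both EdU and tyrosine hydroxylase divided by all tyrosine hydroxylase-positive cells, across several levels.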